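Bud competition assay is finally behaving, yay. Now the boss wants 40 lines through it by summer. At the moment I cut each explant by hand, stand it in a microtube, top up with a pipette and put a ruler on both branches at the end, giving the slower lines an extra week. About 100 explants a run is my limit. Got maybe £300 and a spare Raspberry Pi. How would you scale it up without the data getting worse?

I'd turn the Pi into a photo station, replace pipetting with shared reservoirs, and run the lines in batches. Keep cutting by hand, since matching and handling explants is where the quality comes from.

1. Give slow lines the time they need, but score from daily photos. In some lines, even fast ones, the leading branch stops and the other catches up, so final lengths can make strong competition look weak. Use pilot curves to choose a leader length that every line reaches while still growing, and score there as a roughly matched stage.

2. Make racks holding about ten explants in a row, with pierced tubes dipping into a covered, opaque trough of your usual solution. Allow about £80, clean between runs, and spread each line across troughs so that one contamination can't wipe it out.

3. Spend about £120 on a Pi camera, rigid mount, LED backlight and storage. Slot each rack into a fixed holder daily, with a scale and label in view, focus locked and buds pointing sideways. Keep the remaining money for spares.

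4. Trace branches with Fiji's segmented line tool. Measure the scoring day and the frames either side to confirm that the leader was still growing, then do full curves only for interesting lines. Record the longer branch's share of total length, and count non-growers separately. Wherever both buds grew, flick through the photos and note whether they grew together or in turn, since only growing together suggests weak competition.

5. Run eight lines plus wild type and a known weak competitor such as max2, with 20 explants each, cut over two days with every line on both. Five runs cover all 40, and ten give you an independent repeat, taking about three months if you start one weekly. Reshuffle lines for the repeat and include run in the analysis.

6. Sow weekly with about 50% spare, starting slow lines earlier. Plants at the right stage may well become your bottleneck.

Before committing, run both controls through the old and new setups side by side, checking photos against the ruler. If the troughs do worse, keep the tubes and top up with a repeating dispenser. If time runs short, screen everything once and repeat only the promising lines.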